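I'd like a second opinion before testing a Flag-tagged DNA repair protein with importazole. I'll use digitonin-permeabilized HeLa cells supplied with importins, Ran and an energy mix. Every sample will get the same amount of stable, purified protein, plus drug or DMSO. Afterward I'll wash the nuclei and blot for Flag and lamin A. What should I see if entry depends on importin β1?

Most people would simply compare the nuclear bands, and here that is right. Expect a weaker band with the drug. Trouble arises in transiently transfected human cells, where importazole can reduce cytosolic and nuclear signal together. Labs differ on that, so check whole lysates if you ever switch to transfection. Your cargo is stable and added in a fixed amount, so its supply cannot shrink. Normalize nuclear Flag to lamin A, compare drug with DMSO across independent repeats, and read a consistent decrease as reduced import.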